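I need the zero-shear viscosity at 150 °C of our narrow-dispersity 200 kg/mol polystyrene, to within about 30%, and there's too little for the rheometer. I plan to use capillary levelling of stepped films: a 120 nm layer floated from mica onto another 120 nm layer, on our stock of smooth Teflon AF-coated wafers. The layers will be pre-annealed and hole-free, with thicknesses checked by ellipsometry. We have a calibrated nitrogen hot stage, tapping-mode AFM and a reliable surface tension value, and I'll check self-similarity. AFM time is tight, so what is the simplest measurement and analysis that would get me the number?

Levelling measures how readily the film flows, so converting it to bulk viscosity depends on what else controls that flow. Confinement should matter little here. Your chains have a radius of gyration near 12 nm, a tenth of the thinner side, and 150 °C is about 50 degrees above the glass transition. Elasticity and residual preparation stress should also fade in pre-annealed layers levelled for hours, well beyond the chain relaxation time.

The substrate is harder to dismiss. Teflon AF is a smooth, very weakly adhesive fluoropolymer on which entangled polystyrene can slip, and at 200 kg/mol the slip length could rival or exceed your film thickness. Slip multiplies the mobility by roughly 1 + 3b/h, where b is slip length and h is thickness. At a mean thickness of 180 nm, even 60 nm of slip doubles the mobility and halves the apparent viscosity. Your self-similarity check would not protect you, because slipping films can still broaden as the quarter power of time, with a very similar profile.

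You could fit slip and viscosity together using several thicknesses, but that spends the AFM time you lack. On clean silicon with its native oxide, polystyrene chains adsorb and effectively pin the melt at the wall. The immobilised layer is only a few nanometres thick, which fits within your tolerance, and hole-free films this thick should resist dewetting throughout the measurement.

I would make the same stack on native-oxide silicon. Scan the initial step, then scan after about two and eight hours at 150 °C, quenching each time. Fit both profiles to the numerical no-slip thin-film solution using your measured thicknesses, with horizontal stretch as the free parameter. Collapse against position divided by the quarter power of time gives surface tension over viscosity, and hence your number. Use scans wide enough to include both plateaus, since a 5% width error becomes about 20% in viscosity. I am reasonably confident this will get you within 30%.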